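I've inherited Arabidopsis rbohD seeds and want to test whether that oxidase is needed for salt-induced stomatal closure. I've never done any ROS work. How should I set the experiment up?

Compare salt-induced closure in rbohD and its wild-type background, usually Col-0, with stomatal aperture as your main readout. You can answer the question before measuring any ROS.

- Genotype the seeds first to confirm the allele and homozygosity. Grow both lines together for four to five weeks, well watered.
- Float leaves or abaxial peels in 10 mM MES, 50 mM KCl, pH 6.15, under light for two to three hours to open the stomata.
- Treat with buffer alone, 100 mM NaCl or 200 mM mannitol as an osmotic control, and image at 30, 60 and 120 minutes. Include 10 µM ABA to check closure works, and 100 µM hydrogen peroxide to test the downstream response.
- Measure about 30 stomata per plant, blinded, from six plants per genotype, on three separate days. Treat plants as replicates and test the genotype by treatment interaction.

Weaker closure with salt but normal closure with peroxide supports a role for RBOHD. If closure is normal, try the rbohD rbohF double mutant, since the two overlap in guard cells. For salt sensed through roots, drench the soil and follow stomatal conductance instead.

To add ROS imaging, load peels with 10 to 25 µM H2DCFDA for 15 minutes in darkness, then wash. Keep exposures brief and identical, because the excitation light itself generates signal.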